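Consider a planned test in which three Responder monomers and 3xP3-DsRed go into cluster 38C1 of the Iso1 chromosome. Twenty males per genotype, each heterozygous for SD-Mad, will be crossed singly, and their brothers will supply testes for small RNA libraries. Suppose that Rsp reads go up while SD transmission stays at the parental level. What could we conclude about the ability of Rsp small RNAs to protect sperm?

Excise the marker and repeat the crosses before concluding anything. The reason follows from what produces each number.

Drive is measured as k = SD-bearing offspring / all offspring. The marked chromosome differs from its parent by added repeats, an interrupted cluster and a cassette. Thus k(marked) − k(parent) reflects all three together, and zero need not mean that the repeats do nothing. Here the cassette in fact conceals their weakening of SD-Mad drive. Sequencing cannot expose this, because the RNAs are overexpressed with or without it.

To eliminate the cassette's contribution, flank it with loxP, apply Cre, and verify marker loss and repeat retention by PCR. To account for the interruption, make a marker-free empty insertion. In a matched background, the estimate becomes:

Suppression = k(empty) − k(excised Rsp).

Cre crosses may change the background, so include two or three independent excisions and a Cre-exposed parent.

A Kipferl knockout tests the same hypothesis only if replicated sequencing shows more Rsp small RNAs in testes of the assayed genotype. Base the answer on the marker-free difference above.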